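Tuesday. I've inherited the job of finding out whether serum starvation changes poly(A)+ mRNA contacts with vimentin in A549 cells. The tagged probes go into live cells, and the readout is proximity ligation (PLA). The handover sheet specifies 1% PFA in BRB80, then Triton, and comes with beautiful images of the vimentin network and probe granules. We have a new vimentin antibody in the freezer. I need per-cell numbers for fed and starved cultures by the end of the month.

The fixation line needs my attention first. Presumably PFA was chosen to hold the RNA, but my probes will have hybridized before any fixative arrives. I should be choosing for vimentin. That points to methanol and acetone, which should give more PLA signal without measurably reducing probe volume. BRB80 won't rescue PFA. Nor do those beautiful images help, since staining can be equally good in a preparation that misses contacts.

I can't assume how large the gain will be. The evidence is slim, the mechanism is unproven and this antibody is new, so I'll let the PLA readout decide.

1. I'll deliver probes and rest the cells in growth medium for 15 minutes.
2. One set gets undiluted methanol for 10 minutes and acetone for 2 minutes, at the usual −20 °C, then three PBS washes.
3. A matched set gets the inherited 1% PFA for 10 minutes and 0.2% Triton X-100 for 5 minutes. Permeabilization differs too, so I'm comparing complete preparations.
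4. I'll titrate the antibodies for PLA, starting between twofold and twentyfold weaker than our staining concentrations.
5. Each preparation needs untagged probes, where I want roughly 0.2% overlap at most. Each also needs cells pretreated with 6 mM acrylamide for 4 hours, where disrupting vimentin should leave hardly any puncta.
6. I'll take full-depth stacks of about 30 cells per condition. For each cell, I'll record probe volume, puncta divided by that volume, and the percentage of that volume overlapping PLA signal.
7. I'll repeat everything, then pick the preparation with the most specific signal, as long as RNA is retained and the network is intact.

Overlap somewhere near a tenth would be plausible with methanol, though partial labeling makes it only a relative index. Once fixation is settled, I'll run fed and starved cells together under that single protocol.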